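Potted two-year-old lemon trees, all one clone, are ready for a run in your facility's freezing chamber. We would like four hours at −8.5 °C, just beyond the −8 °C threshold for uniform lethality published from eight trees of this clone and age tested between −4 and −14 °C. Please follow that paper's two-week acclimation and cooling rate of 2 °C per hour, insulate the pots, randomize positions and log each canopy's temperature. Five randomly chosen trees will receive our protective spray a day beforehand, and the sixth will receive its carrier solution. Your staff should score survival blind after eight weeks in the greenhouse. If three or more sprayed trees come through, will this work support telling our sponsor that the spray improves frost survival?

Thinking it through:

Three survivors would be persuasive only if unsprayed trees were almost certain to die, so I need to know how firm the −8 °C threshold is. Eight trees spread across a ten-degree range leave very few near that temperature, perhaps one or two. If true survival there were 40%, two trees would both die 36% of the time. Even eight deaths out of eight at a single temperature would be compatible with survival of about 30%. Uniform lethality is therefore poorly established, and an extra half degree provides little margin, since ice nucleation and hardiness vary even within a clone.

Can the concurrent control fill the gap? Suppose the spray does nothing and three of the six trees survive. The chance that the lone control is among the dead is one in two. Even if all five sprayed trees live and the control dies, random assignment alone produces that arrangement one time in six. No outcome of this allocation gives convincing evidence of protection.

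Uneven chamber temperature and frozen roots could also distort survival, but randomized positions, canopy logs and insulated pots deal reasonably with those. Mistaking leaf loss for death is unlikely too, because eight greenhouse weeks allow regrowth and the scoring is blind. These measures make each tree's outcome credible, but they cannot tell us how often untreated trees would survive in this chamber. The real risk is that −8.5 °C spares many trees from this batch anyway, and the spray gets the credit.

I am very confident that three or more survivors would not support the claim to your sponsor. Enlarge the experiment to about ten sprayed and ten carrier trees, randomized and frozen together, and base the claim on that comparison. Six survivors against none would then have a two-sided probability of about one percent if the spray were useless. Until those controls exist, survival would show only that some sprayed trees can withstand this freeze.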